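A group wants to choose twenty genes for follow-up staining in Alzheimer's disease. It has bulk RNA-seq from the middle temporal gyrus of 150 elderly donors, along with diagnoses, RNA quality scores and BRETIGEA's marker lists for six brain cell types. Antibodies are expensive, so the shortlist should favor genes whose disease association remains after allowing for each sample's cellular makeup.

The shortlist depends on the composition covariates. Write each marker as abundance signal plus independent noise. Two equally good markers then correlate at r = signal variance / total variance. BRETIGEA's oligodendrocyte progenitor (OPC) markers reach only about 0.1, against 0.4–0.8 for other types, so their score depends heavily on which genes are picked.

By default, rank genes adjusting only for neurons, astrocytes, microglia, oligodendrocytes and endothelium. Confirm by calculating each type's median pairwise marker correlation and correlating estimates from 100 random draws of 50 of its top 500 markers (OPCs: 25 of 250). Exclude types failing both checks.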